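One odd video frame can make tracking software declare that a crawling worm has changed behaviour. A model that assumes Gaussian scatter treats outliers as nearly impossible, so it explains them by switching states, chopping long bouts into scraps. In general, a rigid account of error turns unexplained variation into apparent structure.

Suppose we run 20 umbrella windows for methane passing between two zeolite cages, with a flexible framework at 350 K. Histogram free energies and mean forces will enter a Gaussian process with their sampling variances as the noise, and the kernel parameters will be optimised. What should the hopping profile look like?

Here too the error model is settled beforehand, so the fitted signal must explain whatever it excludes. Kernel mismatch corresponds to the odd frame, and a shortened length scale to the false switches. Suspect a corrugated profile with invented resting sites, although this failure is established for a peptide in a membrane and needs checking in zeolites.

The worm model needs heavier tails. Ours needs a noise level free to cover mismatch as well as sampling error:

1. Assign one unknown variance to histogram values and another to mean forces.
2. Sample both with the amplitude and length scale, using broad priors on the logarithms.
3. Compare with the original fit. Larger noise and a longer length scale would support the suspicion.
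4. Report the profile averaged over draws, checked against weighted histogram analysis where sampling is good.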